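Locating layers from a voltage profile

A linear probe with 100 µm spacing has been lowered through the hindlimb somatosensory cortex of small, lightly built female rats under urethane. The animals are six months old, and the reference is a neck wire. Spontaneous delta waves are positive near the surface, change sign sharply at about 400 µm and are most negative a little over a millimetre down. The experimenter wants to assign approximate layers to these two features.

Extracellular waves arise when synaptic current enters neurons at one depth and returns to the surrounding fluid at others. For laterally uniform tissue of conductivity σ, Ohm's law gives the current density J = −σ dV/dz. Conservation of charge then gives the source density C = dJ/dz = −σ d²V/dz². With contact spacing h, this becomes

C ≈ −σ[V(z+h) − 2V(z) + V(z−h)]/h².

Voltage tends to be negative around sinks and positive around return sources, so the reversal follows the position of the dominant sinks.

This matters in rats aged 14–16 days, whose middle-layer currents are immature. Their main sink is in layer VI and their reversal lies at about 750–900 µm, so adult landmarks mislead.

These rats, however, are six months old. Whatever their body size, they have the mature, broad sinks in layers III–V, and the abrupt reversal agrees with that. The usual reading therefore applies. Assign the sign change at 400 µm to layers II–III and the largest negativity to layer V, without rescaling, and confirm the tracks in routine histology.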